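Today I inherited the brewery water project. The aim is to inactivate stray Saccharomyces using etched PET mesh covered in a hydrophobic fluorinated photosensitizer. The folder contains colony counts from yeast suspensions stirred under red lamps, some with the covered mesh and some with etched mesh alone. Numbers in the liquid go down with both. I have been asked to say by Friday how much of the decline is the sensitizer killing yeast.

My first impulse is to subtract the mesh-only loss, but that assumes yeast stick equally to two different surfaces. A fluorinated layer can remove nearly all the cell loss that a rough polymer causes. If it does so here, I would be writing off real kills as adhesion.

So I need dark runs. I will test covered and bare mesh with and without light, in triplicate, holding etching, mesh area, aeration, temperature and sampling times constant. Yeast settle, so stirring must match too.

For each flask I will compute log10(initial / final). My estimate will be the lit-minus-dark difference for covered mesh, less the lit-minus-dark difference for bare mesh, treating the losses as independent. If covered mesh does next to nothing in darkness and the bare runs agree, the sensitizer gets essentially full credit.

I cannot presume that outcome, since the evidence concerns one bacterial strain and one coating. If the covered mesh removes much yeast in darkness, I will recover and plate the attached cells and compare total survivors.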